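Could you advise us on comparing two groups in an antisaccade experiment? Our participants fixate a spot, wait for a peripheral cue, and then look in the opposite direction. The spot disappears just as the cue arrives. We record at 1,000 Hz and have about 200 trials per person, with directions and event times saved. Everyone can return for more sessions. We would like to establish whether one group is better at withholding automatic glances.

Most people would first compare percent correct, but that confounds capture by the cue, lapses of the rule and response speed. Plot accuracy against saccade onset minus cue onset instead. With your present design, reflex-like errors may fall at 160–250 ms, though latency alone cannot establish their cause.

You will probably need new sessions to sample earlier responses. Make fixation offset the go signal, present the cue after a random 0–350 ms gap, and set a deadline 450 ms after offset. Allow movement before the cue and keep the guesses. Gather several thousand trials each, covering 0–300 ms after the cue, or longer if accuracy is still climbing.

Compute each person's accuracy in sliding 30 ms bins and fit a curve that can dip. Compare chiefly the time at which it recovers to 75%, then the dip below chance, using bootstrap intervals. Estimate lapses only from each group's own plateau.

Evidence across labs is mixed, so run a pilot to see whether your curves start at chance, dip and level off.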